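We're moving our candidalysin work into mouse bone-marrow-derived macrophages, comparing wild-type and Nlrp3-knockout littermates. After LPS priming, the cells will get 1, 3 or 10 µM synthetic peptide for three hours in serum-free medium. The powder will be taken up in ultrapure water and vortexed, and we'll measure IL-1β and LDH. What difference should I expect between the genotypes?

Any prediction depends on the form in which a greasy molecule reaches the cells. Given only water, such molecules often remain clumped. The free concentration then falls short of the label, and cells that eat debris gain something extra to respond to.

In your wells, that could mean little activity at 1 µM, followed at higher doses by IL-1β that drops in the knockout. It would look like genetic proof that candidalysin acts through NLRP3. Yet swallowed particles can activate that sensor too, and a knockout removes the response to either trigger.

In human macrophage-like cells, water-reconstituted candidalysin can be mainly microparticles, with understated activity and an NLRP3 requirement that the DMSO preparation lacks. The particles are probably responsible. Reports from other groups are mixed, and for mouse cells this is only a suspicion, so test it directly.

Dissolve a dry portion in neat DMSO at 1 mM, and run it beside the water preparation in both genotypes. Cover 0.1–10 µM, with several doses at 1 µM and below, and match all wells at 1% DMSO after confirming tolerance. Look at both sets of dilutions at 200× for particles of 2–10 µm. If the genotype gap appears only where particles do, suspect an artefact. If it persists without them, you have much better grounds for NLRP3 involvement.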